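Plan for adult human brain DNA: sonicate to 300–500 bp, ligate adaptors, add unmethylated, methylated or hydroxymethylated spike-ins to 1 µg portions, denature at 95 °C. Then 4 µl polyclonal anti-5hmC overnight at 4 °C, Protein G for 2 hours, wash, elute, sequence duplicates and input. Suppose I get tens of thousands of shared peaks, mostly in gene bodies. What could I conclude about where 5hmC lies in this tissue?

Immunoprecipitation of 5hmC was established largely on embryonic stem cell and brain DNA. It relies on enough modified bases for specific capture to exceed background, and on their being accessible. Adult brain is the richest tissue source, with very roughly one modified base per one or two fragments of this size. Denaturation exposes these bases, and ligation without prior amplification preserves them.

Non-specific capture is the main concern, since antibodies can bind single-stranded simple repeats, which input and clean spike-ins would not reveal. To overturn the pattern, however, this background would have to rival specific recovery across tens of thousands of sites. That is plausible in 5hmC-poor cultured cells but unlikely in brain, although individual repeat-centred peaks deserve suspicion. The spike-ins directly test cross-reaction with 5mC.

Capture also favours fragments carrying several marks, so sparse 5hmC will be under-represented. This limits what an absent peak means without invalidating the peaks found.

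Provided the hydroxymethylated spike-in is selectively recovered, the sound conclusion is that 5hmC-rich regions are widespread in this tissue and lie mostly in gene bodies. Since genes span roughly half the genome, enrichment should be expressed against that share. The map shows relative, regional abundance averaged over neurons and glia, without giving per-cytosine levels.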